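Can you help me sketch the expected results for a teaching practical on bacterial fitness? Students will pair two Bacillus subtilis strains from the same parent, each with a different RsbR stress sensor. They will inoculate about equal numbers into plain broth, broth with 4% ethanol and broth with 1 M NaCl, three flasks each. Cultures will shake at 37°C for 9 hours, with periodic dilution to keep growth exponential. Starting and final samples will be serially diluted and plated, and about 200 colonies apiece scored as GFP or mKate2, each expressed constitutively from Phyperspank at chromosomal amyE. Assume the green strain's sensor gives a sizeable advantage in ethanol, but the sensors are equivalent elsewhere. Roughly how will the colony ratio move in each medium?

Let's start with what a colony stands for. Competition by plating was worked out largely on bacteria like E. coli, whose cells separate, so one colony means roughly one cell. Our B. subtilis can grow in chains, and salt can change its shape. To fake a twofold advantage, though, one strain's chain length would have to change twofold relative to the other's. These strains share a parent and a flask, so we expect chaining mostly to cancel. It also keeps relatives together, so colonies should still be one colour.

Next we ask whether the labels cost the same. Both use the same promoter at the same chromosomal site, so only the difference between the two proteins matters. We might get roughly 20 generations in plain broth and 10 to 15 under stress. A 1% growth difference over 20 doublings takes us from 50:50 to about 53:47, while counting 200 colonies already gives a 95% margin of about seven points. Reaching 2:1 would need a 5% difference, which is unlikely for matched single-copy reporters, and our plain flasks would expose a general burden that large.

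So we draw two nearly flat lines and one rising line. Plain broth and 1 M NaCl should stay near their starting ratio, typically giving 85 to 115 green colonies out of 200 from an even start. Salt slows both strains without favouring either. In ethanol, green should pull clearly ahead. As a rough illustration, a 10 to 20% growth advantage over 12 doublings gives about 2:1 to 5:1, or around 140 to 170 green colonies. We have students divide each flask's final ratio by its starting ratio, expecting about one in plain broth and salt, and well above one in ethanol.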